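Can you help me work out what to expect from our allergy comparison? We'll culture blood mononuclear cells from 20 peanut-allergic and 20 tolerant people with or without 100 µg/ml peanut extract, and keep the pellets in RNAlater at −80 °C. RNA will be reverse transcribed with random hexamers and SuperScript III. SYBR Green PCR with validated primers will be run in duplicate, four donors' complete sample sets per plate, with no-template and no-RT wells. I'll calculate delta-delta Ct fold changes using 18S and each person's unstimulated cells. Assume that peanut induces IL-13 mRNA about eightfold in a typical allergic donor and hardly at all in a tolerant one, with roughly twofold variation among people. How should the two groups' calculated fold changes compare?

An eightfold induction corresponds to a delta-delta Ct of about −3, against roughly zero without induction. A wrong result despite clean control wells would therefore require an unseen error approaching three cycles.

Run-to-run drift is one candidate, since negative wells cannot reveal it. However, each donor's stimulated and unstimulated samples share a plate, so a plate-wide shift cancels on subtraction. The remaining technical error, roughly a few tenths of a cycle, is small beside both the effect and the variation among people.

Further back, 18S could change with stimulation and distort normalisation. Erasing the difference would require a severalfold shift relative to RNA input, specifically in allergic cultures. That is unlikely when only a small minority of cells respond to peanut, and random hexamers copy 18S appropriately.

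The calculated fold changes should therefore centre near eight in allergic donors and near one in tolerant donors. Taking twofold variation as one standard deviation, about two-thirds would fall between 4 and 16 and between 0.5 and 2, respectively, with occasional overlap. On the Ct scale, the three-cycle group difference has a standard error of roughly 0.3 cycles, so the groups should separate clearly, with geometric means about eightfold apart.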